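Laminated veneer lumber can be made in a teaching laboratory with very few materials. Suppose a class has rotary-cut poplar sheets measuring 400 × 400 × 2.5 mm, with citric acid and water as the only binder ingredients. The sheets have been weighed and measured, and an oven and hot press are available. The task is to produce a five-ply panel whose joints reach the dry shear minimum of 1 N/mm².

The key decision is where the acid goes. Every joint should bring one coated surface against one uncoated surface. Although many glues are spread on both, two equally acid-coated poplar faces are prone to severe delamination. Citric acid forms esters with hydroxyl groups in lignin and carbohydrates, making the wood's own polymers the adhesive, so close contact is essential. A second coating might hinder contact, add steam or damage the wood, but none of these explanations has been tested.

1. Select five smooth, low-density sheets for even uptake, and number them from the bottom.
2. Prepare 50% aqueous citric acid. Multiply the face area in square metres by 134 to obtain grams of solution. Here, 0.16 m² needs 21.4 g.
3. Spray that amount on top of each of sheets one to four. Keep all undersides and the whole fifth sheet clean.
4. Mark the sprayed faces, then dry the veneers at 60 °C for six hours.
5. Stack them with marks upward and grain parallel, finishing with sheet five.
6. Press at 180 °C, using 1.5 MPa for 5 minutes, 3.0 MPa for 10 minutes, 1.5 MPa for 2.5 minutes and 0.5 MPa for 2.5 minutes.
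7. Examine sawn edges and measure dry shear. If a joint opens, look for an inverted sheet or overspray before increasing the dose.

Dark brown joints are normal. Expect density to rise by about a quarter, and thickness to swell by roughly a tenth after a day in water.

These settings are not optimised, and the case against two coatings is qualitative. To learn whether placement or quantity matters, press replicate panels with a full dose on one face, half on each and a full dose on each, changing nothing else. Wet strength, other species and cross-laid plywood need separate testing, and the rule should not be assumed for particleboard or blended adhesives.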